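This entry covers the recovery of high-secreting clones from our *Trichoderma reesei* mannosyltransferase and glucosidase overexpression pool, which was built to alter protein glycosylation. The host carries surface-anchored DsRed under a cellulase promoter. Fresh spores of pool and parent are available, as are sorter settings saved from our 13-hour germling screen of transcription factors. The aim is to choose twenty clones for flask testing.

This pool targets glycosylation, which probably becomes limiting only during heavy secretion.

1. Induce pregrown pool and parent on 2% cellulose for about 72 hours, because 13-hour germlings can hide improvements.
2. Digest at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase. The resulting protoplasts fit the nozzle and remain sufficiently fluorescent.
3. Filter, then sort sixty protoplasts outshining the parent into medium containing 1 M sorbitol, since roughly a third survive.
4. Verify secretion in flasks, because evidence for this approach is limited.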